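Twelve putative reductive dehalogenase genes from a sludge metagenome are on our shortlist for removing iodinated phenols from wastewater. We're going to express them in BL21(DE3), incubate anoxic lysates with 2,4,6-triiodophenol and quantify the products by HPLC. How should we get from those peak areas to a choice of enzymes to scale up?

Calibrated peak area gives product, and early in a reaction, product is approximately P = m × e × f × k × t. Here m is cell mass, e is enzyme per unit mass, f is the fraction folded and loaded with cobalamin and both iron-sulfur clusters, k is turnover rate, and t is time.

Thus P/(m × t) measures e × f × k, and a good catalyst poorly produced looks like a bad one. BL21(DE3) can give little dehalogenase activity. DH5α does severalfold better for the chloroform enzyme TmrA, but that advantage is unproven for others, so vary the host.

Clone each candidate into pTrcHisA, starting in DH5α with pRSFDuet-BtuCEDFB. This nominally T7-driven B12 uptake helper can double cofactor loading even without T7 polymerase. Then compare both strains with and without it, using equal cell masses and early and overnight readings. Run TmrA on chloroform as a control.

If that control fails too, troubleshoot oxygen exclusion and the reductant. If it alone works, examine the candidates' solubility, cobalt content and other substrates. Scale up the strongest deiodinators, each in its best combination.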